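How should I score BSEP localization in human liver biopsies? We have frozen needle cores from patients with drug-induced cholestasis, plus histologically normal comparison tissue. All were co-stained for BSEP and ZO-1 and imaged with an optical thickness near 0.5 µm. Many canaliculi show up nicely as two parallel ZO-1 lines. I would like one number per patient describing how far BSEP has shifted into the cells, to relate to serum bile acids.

The usual first choice is intensity between the ZO-1 lines divided by cytoplasmic intensity. It tends to blur group differences, probably because a thin plane catches microvilli in some places and vacant lumen in others. Skip that central strip and read BSEP on the lines themselves.

Run 8 µm profiles, 0.3 µm wide, squarely across straight, unbranched stretches. Choose them by ZO-1 only, looking for flat tails, two peaks matched within 15%, and a dip below 20% of the weaker peak. Take the 20–30 per image with the best symmetry and deepest dips.

Your score is **M/(N + F)**. Adding both sides together, M is BSEP within 0.25 µm of each peak, N covers the following 0.5 µm outward, and F covers a 1 µm band farther into the cell. Average by patient. Lower scores indicate more internalization.

This approach comes from rat liver and needs revalidation in biopsies. Adapt the 0.8–2.5 µm peak spacing to your canaliculi, which may be dilated, and test normal and known-retrieval specimens first.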